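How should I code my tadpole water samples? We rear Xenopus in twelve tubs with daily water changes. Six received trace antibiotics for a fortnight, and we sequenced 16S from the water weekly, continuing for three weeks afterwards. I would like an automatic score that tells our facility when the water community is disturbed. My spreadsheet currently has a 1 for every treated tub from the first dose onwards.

Coding everything after dosing as 1 assumes water stays altered as host microbiomes often do, and may fill your positives with control-like samples. In fish tanks, water can lose the shift within a week of washout, and low doses can take two weeks to register. That evidence is limited, so measure the timing for tadpoles. For each date, compare treated training tubs with same-day controls by Bray–Curtis PERMANOVA at equal depth. Assign 1 only where treated-to-control distances clearly exceed control-to-control and baseline distances, and omit doubtful dates. Control-like water does not prove the tadpoles have recovered.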